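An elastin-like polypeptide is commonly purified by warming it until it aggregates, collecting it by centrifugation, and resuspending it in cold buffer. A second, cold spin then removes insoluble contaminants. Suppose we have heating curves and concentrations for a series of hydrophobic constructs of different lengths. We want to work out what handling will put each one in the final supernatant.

Heating curves locate only assembly. Hysteresis is the gap between assembly and disassembly, so:

Disassembly temperature = assembly temperature − hysteresis.

Assembly at 16 °C with an 18 °C gap implies disassembly at −2 °C. Ice cannot reach that, so the cold spin removes product.

Leucine chains of about 20 repeats can behave this way even when longer ones redissolve, particularly above roughly 0.4 mg/mL. Therefore, keep their warm exposure brief and disperse them mechanically: bath sonicate on ice, initially for 30 minutes, before spinning cold. Reports conflict, so check a trial spin's pellet for product by gel.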